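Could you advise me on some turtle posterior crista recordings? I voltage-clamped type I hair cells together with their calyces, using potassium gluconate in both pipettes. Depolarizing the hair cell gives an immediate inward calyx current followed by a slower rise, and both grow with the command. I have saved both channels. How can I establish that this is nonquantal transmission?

Most people would try glutamate antagonists first, but an artifact survives those too. A presynaptic pipette that loses its seal ejects K+ during depolarizations, producing just this response.

Open the hair cell channel for those same sweeps, without leak subtraction. Require membrane capacity transients, voltage-dependent activation and tail currents. A straight current-voltage line through the origin, near 10 MΩ, means seal failure. Symmetric on and off jumps in the calyx also indicate artifact, as does a slow time constant within about 10% of its own +10 mV step response. Claim transmission only from sweeps with an intact hair cell.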